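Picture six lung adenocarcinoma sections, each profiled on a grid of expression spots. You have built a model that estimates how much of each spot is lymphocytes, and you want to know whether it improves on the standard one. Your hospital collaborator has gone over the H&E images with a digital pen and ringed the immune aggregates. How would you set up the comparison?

Start by testing the answer key. Even an expert can leave a whole dense aggregate unringed, and if you call that tissue negative, finding it lowers your score. So take the unringed spots that either model rates highly. Shuffle their image crops with just as many random spots and some ringed ones, hide all labels and predictions, and have a different pathologist grade the infiltration. Why two controls? They show you how background and accepted aggregates get graded. If your suspects rise above background and resemble the aggregates, the key probably has holes.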